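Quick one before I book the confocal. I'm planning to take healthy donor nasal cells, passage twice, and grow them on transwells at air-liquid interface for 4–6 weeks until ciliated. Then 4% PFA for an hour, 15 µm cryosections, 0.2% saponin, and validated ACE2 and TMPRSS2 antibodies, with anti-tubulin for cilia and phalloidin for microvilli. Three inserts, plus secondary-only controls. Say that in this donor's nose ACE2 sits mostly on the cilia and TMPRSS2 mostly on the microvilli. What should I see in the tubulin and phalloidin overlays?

Following the proteins from nose to image, the first place they could change address is in culture. Passaging can alter expression and the proportion of ciliated cells, but reversing your pattern would require the cells to sort membrane proteins differently. After two passages and 4–6 weeks at air-liquid interface, they rebuild polarised cilia and microvilli with their own trafficking machinery, so a change in brightness is much likelier than a change of compartment.

Next, some protein could be shed or washed away, but PFA anchors what remains in the membrane, and saponin is mild enough to leave it there. At imaging, oblique sections or maximum projections could superimpose the two structures. However, cilia are roughly 5–7 µm long and microvilli roughly 1–2 µm, so single confocal planes through upright cells should separate them, except around the ciliary bases.

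You should see ACE2 along the tubulin-positive ciliary shafts, probably in puncta, extending well above the actin border. TMPRSS2 should overlap the short, phalloidin-positive apical fringe and be largely absent from the upper cilia. Expect some apparent mixing at the base of the tuft, and cell-to-cell variation in intensity. Go ahead and book the confocal.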